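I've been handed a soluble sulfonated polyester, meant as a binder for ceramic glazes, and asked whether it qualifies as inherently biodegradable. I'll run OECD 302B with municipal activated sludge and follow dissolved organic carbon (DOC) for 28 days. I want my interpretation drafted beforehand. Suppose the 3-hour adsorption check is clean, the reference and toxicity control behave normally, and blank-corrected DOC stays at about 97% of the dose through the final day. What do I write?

Ordinarily I would calculate the percentage of DOC lost and compare it with 70%. The flaw is that DOC falls whenever carbon leaves solution, whether or not it is oxidized. A soluble sulfonated polyester in activated sludge can clear the 3-hour check and exceed 70% removal while oxygen uptake indicates only about a third biodegraded. So I couldn't call a large loss biodegradation without oxygen data from the same bottles.

But in the case I'm drafting for, 97% of the carbon is still dissolved. That problem needs carbon to disappear. Whether the route is late adsorption, precipitation or uptake into cells, it makes removal look larger, and here there is almost no removal to explain. Carbon that remains as dissolved organic matter has not been mineralized. The controls also tell me that the sludge is active and the polymer isn't inhibiting it.

I'll run the ordinary DOC test as planned. With those readings, I'll report about 3% removal in 28 days and state that the binder does not pass the inherent biodegradability test.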